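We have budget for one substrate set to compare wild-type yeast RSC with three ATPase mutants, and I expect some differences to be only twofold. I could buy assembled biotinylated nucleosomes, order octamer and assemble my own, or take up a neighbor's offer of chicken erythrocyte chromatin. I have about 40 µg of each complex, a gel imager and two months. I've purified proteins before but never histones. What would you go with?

I'd order octamer and assemble my own. That skips histone purification and gives you plenty of uniform substrate for resolving twofold differences.

- Buy about 0.5 mg and use Cy5-labeled 601 DNA with flanks. Titrate octamer at 0.8 to 1.4 per DNA, dialyze gradually from 2 M salt, and make one batch. Allow two weeks.
- Measure rates by native gel or restriction accessibility, in triplicate with wild type alongside. At 20 nM in 20 µL, 40 µg of RSC gives roughly 90 reactions, so sample each repeatedly.
- Normalize complexes by their Sth1 band and confirm saturation, since concentration errors can mimic twofold effects.

Choose yeast octamer if it's available and affordable. Frog histones slow yeast INO80, though RSC may not care, and only a side-by-side assay would tell. Otherwise, frog is reasonable for comparing mutants.

Bought nucleosomes are a good fallback if they have suitable flanks and you can afford enough. Chicken chromatin is too heterogeneous for this comparison.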